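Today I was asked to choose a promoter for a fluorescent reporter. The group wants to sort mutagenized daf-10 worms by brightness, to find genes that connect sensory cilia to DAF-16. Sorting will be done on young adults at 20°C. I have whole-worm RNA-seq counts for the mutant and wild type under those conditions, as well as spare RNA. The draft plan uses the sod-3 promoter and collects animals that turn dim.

What stands out is that these are daf-10 young adults, in which whole-worm sod-3 and mtl-1 sit near wild-type levels. There may be no extra brightness for a suppressor to remove. Most of the DAF-16-like signature is repression, so I probably want a reporter that brightens when the pathway is broken.

I will look up dod-24, dod-17 and C32H11.4 in our counts, expecting roughly a fourfold drop, and check sodh-1 as a less secure induced option. That expectation rests largely on one allele, so I will confirm it by qRT-PCR, using three biological replicates and several references.

Their repression also needs DAF-12, and bacteria can shift them. I can handle that with constant food and genetics. I will measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds. A promoter qualifies only if its transcript's change shrinks without daf-16, with a significant two-way ANOVA interaction on ΔCt.

Finally, I must verify that fluorescence follows the transcript and test hits for lifespan, because losing daf-12 could restore brightness while leaving longevity intact.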